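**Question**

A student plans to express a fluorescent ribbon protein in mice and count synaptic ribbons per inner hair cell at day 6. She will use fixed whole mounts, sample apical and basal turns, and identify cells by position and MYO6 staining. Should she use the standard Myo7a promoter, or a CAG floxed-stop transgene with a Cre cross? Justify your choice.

**Model answer**

The plan relies on one promoter across several locations. That causes undercounting if some of the cells being measured fall outside its range. Such a gap exists for Myo7a: the fragment represents only the canonical isoform, so it is weak in apical outer hair cells and essentially off in basal ones, whose MYO7A probably arises from another start site. Targeting those requires a different promoter.

However, she is measuring inner hair cells, where it is strong, including at the base. Any labelled outer cells are excluded by position. She should use the standard promoter, save herself the cross, and count ribbons in both turns as planned.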